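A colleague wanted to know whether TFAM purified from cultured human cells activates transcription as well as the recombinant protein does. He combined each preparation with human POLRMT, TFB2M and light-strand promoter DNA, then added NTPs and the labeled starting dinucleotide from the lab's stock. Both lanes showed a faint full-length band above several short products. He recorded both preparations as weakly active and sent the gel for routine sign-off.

This gel cannot yet support a verdict on TFAM, because both lanes share an unsuitable primer. On this promoter's three identical opening bases, a dinucleotide slips. It can also capture the +4 nucleotide prematurely, leaving a dead-end trimer. That could explain the short products and faint run-off, though how much yield it costs is unknown.

He should switch to the +1 to +3 trimer, labeled on its 5′ phosphate, which extends efficiently even though its bases are all alike. He should resist anchoring it by moving to +2 to +4, as that version primes badly.

Before repeating the comparison, he should see no ladder with just the repeated nucleotide, single-base extension with just the +4 nucleotide, and proper run-off with all four. He can then saturate the reaction with excess primer and titrate each TFAM preparation separately, since overshooting inhibits. For samples taken during linear accumulation, primed yield is total primer concentration times run-off counts over whole-lane counts, free primer included. The two titration curves will answer his question.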